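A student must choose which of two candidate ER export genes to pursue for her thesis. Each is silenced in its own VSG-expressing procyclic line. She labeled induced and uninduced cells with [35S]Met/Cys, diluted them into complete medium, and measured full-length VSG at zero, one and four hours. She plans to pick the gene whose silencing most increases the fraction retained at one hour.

**1. Most people would simply divide the one-hour band by the zero band. Why could this select the wrong gene?**

The ratio assumes that no label enters protein after dilution. Some such lines continue labeling for up to 30 minutes, which mimics retention. If the excess differs between cultures, the ranking could change.

**2. How can she tell whether her lines are affected?**

Her present samples are too widely spaced. She should chase each culture with and without cycloheximide, immunoprecipitating cells and medium at 0, 5, 10, 20 and 30 minutes. Transport only converts full-length VSG into released fragment, so a sustained increase in their sum reveals ongoing incorporation. A level drug-free sum means dilution is enough.

**3. If the sum increases, what should her choice rest on?**

She needs new chases in warm medium already containing the lowest effective cycloheximide dose, trying 10–100 µg/mL final and treating controls identically. She should fit three biological replicates, each lasting four hours, to F(t) = exp(−kt). She can then compare each knockdown's half-time, ln(2)/k, with its control's, allowing for the confidence intervals.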